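A yeast biologist would naturally assume that deleting seipin, a central builder of fat droplets, must be conspicuous. Yet strains that store only steryl esters make so few droplets at 30°C that the mutant looks nearly normal. At 37°C the defect is plain, probably in part because there's more fat to package. A controlling factor can look dispensable when its process is barely running.

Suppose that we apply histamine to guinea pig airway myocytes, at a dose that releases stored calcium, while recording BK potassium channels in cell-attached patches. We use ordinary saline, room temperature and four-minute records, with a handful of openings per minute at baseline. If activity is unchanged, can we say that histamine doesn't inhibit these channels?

Those scarce openings are our scarce droplets: they leave an inhibitor little to act on. We also have a complication that the yeast lack, since histamine's calcium signal encourages opening and could cancel an inhibition. This masking occurs with angiotensin II in renal arterioles. In airway it's only a suspicion, but enough to make our negative unsafe.

To settle it, establish high calcium first, with 1 µM ionomycin and 1.8 mM bath CaCl2. Stripping calcium out would supply no openings and might cripple the signaling we're seeking. Wait for steady activity, add histamine with the ionomycin, and check by imaging that calcium doesn't increase again. A hidden inhibition should then appear as a larger drop than vehicle gives.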